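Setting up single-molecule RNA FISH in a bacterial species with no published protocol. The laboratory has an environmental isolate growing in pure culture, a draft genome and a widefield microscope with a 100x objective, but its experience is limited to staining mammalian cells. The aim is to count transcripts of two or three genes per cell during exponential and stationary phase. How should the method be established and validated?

Adapt the E. coli protocol of Skinner and colleagues (2013, Nature Protocols), expecting permeabilization to need the most work.

1. Image unstained cells from both phases and choose channels with low autofluorescence. You need an objective near NA 1.4 and a sensitive monochrome camera.
2. Design 30 to 48 singly labeled 20-mers per gene, screened against the genome. Include a housekeeping gene such as rpoB.
3. Fix in 3.7% formaldehyde for 30 minutes, added directly to the culture because mRNAs decay within minutes. Wash, then hold in 70% ethanol for at least an hour.
4. Using a 16S probe, compare 0, 0.1, 1 and 10 mg/ml lysozyme in each phase. Choose the mildest treatment giving uniform staining, then refine with rpoB. Resistant Gram-positives may need mutanolysin.
5. Hybridize overnight at 30°C in 2x SSC and 10% dextran sulfate, testing 10, 20 and 40% formamide. Wash at matching stringency and image under agarose pads in 200 nm z-steps.
6. Validate against a knockout if possible. Otherwise, combine RNase treatment, irrelevant probes and colocalization of alternating probes in two colors.
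7. Segment cells and divide total spot intensity by the single-transcript intensity, since spots overlap. Compare three independent cultures with RT-qPCR trends.

Establish one gene in exponential phase first, as stationary cells can truly contain no transcripts. If spots remain dim, HCR improves detection at some cost in counting accuracy.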